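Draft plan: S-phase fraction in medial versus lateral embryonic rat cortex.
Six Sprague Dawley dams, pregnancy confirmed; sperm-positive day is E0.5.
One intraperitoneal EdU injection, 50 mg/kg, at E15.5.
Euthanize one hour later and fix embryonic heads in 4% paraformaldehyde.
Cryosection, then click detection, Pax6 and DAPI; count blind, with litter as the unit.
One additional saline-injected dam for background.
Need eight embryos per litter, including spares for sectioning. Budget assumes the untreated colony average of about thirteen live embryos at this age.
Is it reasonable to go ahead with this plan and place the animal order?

Thirteen live embryos is a colony average, while the requirement of eight applies to each dam. Does that difference threaten the budget? Litters vary, but one would have to fall six below average to miss the target, and the eight already include spares. An occasional small litter is possible and would probably still provide a usable estimate. Confirmed pregnancy deals with the more serious prospect of an empty dam.

Can a figure from untreated animals be applied to injected ones? EdU can damage cells and disturb later cycles, which would matter over a chase of days. Here, litter size is established before the injection at E15.5, and collection follows one hour later. There is no realistic opportunity for a conventional 50 mg/kg dose to cause appreciable embryo loss. The average also refers to live embryos at the same age, so earlier resorptions are already counted.

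Embryos within a litter may differ somewhat in developmental stage and placental delivery of EdU. However, medial and lateral cortex come from the same heads, so each comparison shares its age and exposure. Treating the litter as the unit also avoids counting siblings as independent replicates.

What about the tissue itself? Lateral cortex matures ahead of medial cortex and contains more postmitotic neurons, which could dilute a fraction based on all nuclei. Pax6 is already there to define the progenitor population, and one hour leaves little time for labelled cells to divide or move out of it. A remaining regional difference among those progenitors is what the experiment sets out to measure. The saline dam only has to establish detection background, for which one litter is sufficient, and blind counting limits scoring bias.

The plan is reasonable as written. Place the order for the six EdU dams and the one saline dam.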